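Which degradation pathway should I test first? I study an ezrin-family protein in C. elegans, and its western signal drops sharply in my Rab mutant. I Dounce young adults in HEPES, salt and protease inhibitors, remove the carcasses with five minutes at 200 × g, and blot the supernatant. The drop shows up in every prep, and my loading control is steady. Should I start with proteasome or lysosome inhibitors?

Best answer: Hold off on both until you have blotted what you throw away. Your buffer has no detergent, so that carcass pellet may also hold plenty of membrane with your protein attached. A mutant that sends more of it to the bottom can show an apparent twofold drop, reproducibly, with a perfect loading control.

The deciding experiment is to boil about 100 adults per strain in 60 µl of SDS lysis and sample buffer and run about 25 worms' worth, without clearing.

Alongside that, do your normal prep and set aside some input before spinning. Bring the pellet up to the same volume as the supernatant, boil everything in sample buffer, and load by volume rather than by protein assay. The pellet and supernatant bands should add up to roughly the input. Work out pellet/(pellet + supernatant) for each strain in independent preps.

If the whole-worm band falls, degradation is worth testing. If it holds while the pelleted share rises, your protein has redistributed. Check that you Dounced both strains equally well, then image against a membrane marker, since aggregates also pellet.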